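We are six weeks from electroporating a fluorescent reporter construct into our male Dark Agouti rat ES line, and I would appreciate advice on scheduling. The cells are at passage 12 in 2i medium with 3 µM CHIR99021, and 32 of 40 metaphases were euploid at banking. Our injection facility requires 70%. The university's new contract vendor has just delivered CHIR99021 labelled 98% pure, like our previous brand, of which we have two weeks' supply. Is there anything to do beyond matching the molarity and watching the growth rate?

Karyotype sister cultures grown in each brand before the contract product touches your targeting stock. A change of CHIR99021 source can double the aneuploid share or worse in about three passages, even in young cultures. Doubling would take your line from 80% euploid to 60%, below the facility's limit, and growth could look normal throughout. Little is known about how many products do this or whether a 98% label offers protection, so test the bottle you have.

1. Freeze the targeting stock now, or maintain it in the previous brand. Reserve some of that brand for the control and request more today.
2. Fix your criteria in advance. You need at least 70% euploidy, and you must also choose the largest drop you would tolerate.
3. Plate one banked vial into two batches of 2i that differ only in the brand of CHIR99021, both at 3 µM. Add an independent thaw if supplies allow.
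4. Passage both about every 48 hours, at least three times.
5. Send coded samples for G-banding, asking for about 55 metaphases each and the identity of every altered chromosome. That gives roughly 80% power for a 25-point fall. Excluding a smaller fall can take many more, so keep spare slides.
6. Calculate d = p_old − p_new from the euploid fractions. Using the metaphase counts n, form the 95% interval d ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].
7. Adopt the contract brand only if p_new reaches 0.70 and the top of the interval is within your tolerance. If the interval straddles that tolerance, have more metaphases read. If the brand fails, obtain a purchasing exception and electroporate cells that were never exposed to it.
8. File vendor and lot with every result. Base the number of colonies you pick on the fresh karyotype, and check the reporter clones' chromosomes again before injection.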